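A fly clock researcher would naturally assume that if an overexpressing line divides its activity between day and night differently from both parents, that particular protein is responsible. But I read that unrelated proteins can do likewise, possibly because producing them strains the cells.

My other reading was on beetle larvae missing a digestive enzyme. Feeding it back improves survival, yet so, in part, does an irrelevant protein, probably as an easy meal. Both times, the control is spared the side effects of the intervention.

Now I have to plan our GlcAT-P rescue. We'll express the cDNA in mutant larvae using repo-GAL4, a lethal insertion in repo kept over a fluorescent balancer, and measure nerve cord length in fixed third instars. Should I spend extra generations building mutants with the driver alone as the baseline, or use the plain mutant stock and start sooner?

My counterpart to the strain and the meal is the insertion, which plain mutants escape. The reading would lead me to expect a flattering result, but this driver happens to worsen the defect, adding nearly half to the mutant cord's length. That rests on few animals, and losing a repo copy may or may not be why. A sizeable recovery could land right on the plain mutant mean, and I'd write "no effect".

I'll spend the generations. The baseline will be homozygous mutants with one copy of the very driver chromosome used for rescue, and the same reporter. I'll subtract the rescue mean from theirs and give a confidence interval, with wild type showing how much remains uncorrected.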